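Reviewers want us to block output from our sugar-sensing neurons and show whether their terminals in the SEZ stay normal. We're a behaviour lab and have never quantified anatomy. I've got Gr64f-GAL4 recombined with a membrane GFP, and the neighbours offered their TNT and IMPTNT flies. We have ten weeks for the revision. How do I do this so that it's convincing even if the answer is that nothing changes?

Compare TNT blind with both IMPTNT and GFP-only flies, prove that the block works, and show that any change is smaller than a limit set in advance, say 20%. That makes a negative result convincing. You need both controls because IMPTNT may itself slightly alter branching, possibly through residual activity, so matching it doesn't prove that terminals are normal.

1. Cross your recombinant to both lines and to wild type (the GFP-only baseline) now at 25°C, checking that all three share a background.
2. In weeks 3 and 4, test proboscis extension to 100 mM sucrose after overnight starvation with water. TNT should largely abolish it. Meanwhile, practise dissections and use pilot variability to set your sample size.
3. In weeks 4 to 7, collect about 15 to 20 brains per genotype from three independent crosses, matching sex and age to your behavioural experiments. Stain together for GFP and nc82, and confirm expression with anti-TNT in a subset.
4. Mount with spacers, since squashing distorts volume. Take 40x confocal stacks at 0.5 to 1 µm steps with fixed, unsaturated settings.
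5. In Fiji, measure terminal volume and extent from coded files using one thresholding rule. Count labellar GFP cells too, to catch cell loss.
6. Plot each brain and report all three pairwise differences with confidence intervals, leaving two weeks for writing. Call the terminals normal only if the intervals fall within your limit.

If terminals do change, adult-only expression with tub-GAL80ts tests whether the effect is developmental. Start those crosses now if you want that option.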